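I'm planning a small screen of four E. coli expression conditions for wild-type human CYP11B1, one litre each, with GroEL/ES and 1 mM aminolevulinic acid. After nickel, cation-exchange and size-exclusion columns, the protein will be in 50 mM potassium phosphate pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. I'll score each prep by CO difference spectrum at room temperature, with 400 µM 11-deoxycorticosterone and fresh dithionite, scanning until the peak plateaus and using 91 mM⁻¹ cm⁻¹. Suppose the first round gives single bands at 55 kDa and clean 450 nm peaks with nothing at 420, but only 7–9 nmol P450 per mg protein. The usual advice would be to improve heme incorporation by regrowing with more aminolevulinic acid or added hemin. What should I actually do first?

A pure 55 kDa protein with one heme should contain about 18 nmol P450 per mg, so 7 to 9 is roughly 40 to 50% of the expected value. Reading that as half apoprotein assumes that the CO assay detects all the heme and that the protein concentration is right.

Contamination is an unlikely explanation for so large a gap. GroEL runs nearby, but it would have to survive three columns and make up half of an apparently single band. Extensive conversion to P420 is excluded by the spectra. The protein assay is unspecified and could be biased by the standard or by buffer components, although a twofold error would be large with a matched blank.

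The assumption about detection is harder to defend. The 450 nm peak reports only enzyme that has been reduced and has bound CO. Any that stays ferric cancels out of the difference spectrum and produces no P420 peak. Dithionite reduction of P450s can be slow or incomplete, and ferrous enzyme can lose heme while the signal develops. Substrate should aid stability and reduction, but does not guarantee full conversion, and a bound steroid can also hinder CO binding. A plateau therefore shows only that the signal has stopped growing. The coefficient of 91 is also a generic value, not a calibration for this enzyme.

Apoprotein remains possible, but the cultures already receive a generous 1 mM aminolevulinic acid, and nothing measured so far separates missing heme from undetected heme. If the assay is undercounting, regrowing would probably return the same number.

The first step should be a pyridine hemochromogen assay on the existing preparations, which measures total heme independently of the enzyme's reduction and CO binding, with protein measured by a detergent-compatible assay against a buffer blank. Heme near 18 nmol/mg would implicate the CO assay, whereas 7 to 9 would justify work on incorporation. The cause is still uncertain, but confidence is high that this afternoon's measurement should precede any regrowth.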